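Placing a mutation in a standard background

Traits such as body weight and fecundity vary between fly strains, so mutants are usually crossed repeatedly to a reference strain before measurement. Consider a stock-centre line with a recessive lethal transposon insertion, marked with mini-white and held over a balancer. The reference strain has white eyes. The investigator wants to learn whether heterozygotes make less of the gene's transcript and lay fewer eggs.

The natural first choice is to breed from the best-coloured daughters and confirm at the end that homozygotes die. This can yield a line without the mutation. Some chromosomes carry an additional, darker insertion, which separates from the intended one during female meiosis and may itself be lethal.

Instead, preserve every shade until it has been genotyped. Inspect flies of one age and sex each generation, and establish separate lines whenever colours differ. After the founders reproduce, test them by PCR with one transposon primer and one flanking primer. Include transposon-internal and genomic reactions, with the donor and reference strains as controls. An internal band without the junction band signals an insertion elsewhere. Continue crossing junction-positive lines until only one pigmented class appears, and confirm the genotype again.

Then compare heterozygotes with wild-type siblings. A genuine carrier may lose only about a quarter of its transcript, whereas a wrong line can show an increase.

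How often stocks behave this way is unknown, and paleness alone proves nothing. Insertion mapping can expose elements that visual sorting misses.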